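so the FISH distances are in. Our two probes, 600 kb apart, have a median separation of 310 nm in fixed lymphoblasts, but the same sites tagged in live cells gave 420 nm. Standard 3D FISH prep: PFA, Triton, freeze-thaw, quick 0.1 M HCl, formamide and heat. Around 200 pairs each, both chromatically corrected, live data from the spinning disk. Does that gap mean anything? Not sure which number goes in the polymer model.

The gap is probably more than sampling noise, but it needn't be biological. I'd provisionally use 310 nm, with 420 nm as a sensitivity check, until you've measured the live error.

My first suspect is localization noise plus movement between channels, both of which inflate distances and survive chromatic correction. Roughly 165 nm of error per axis in the separation would explain everything, which is large but possible with dim spots and sequential stacks. Next is the FISH prep, since fixation, acid and denaturation can shrink or rearrange chromatin. Also confirm that both distances are 3D, with the same axial scaling, and that tags and probes share centers.

The quickest test is to image the tagged cells live, then after PFA alone, on the same spinning disk. A drop toward 310 nm points to motion or fixation, and simultaneous two-color live imaging separates those. If they stay near 420 nm, run your FISH on that line. Getting 310 nm implicates processing or tag localization error, while 420 nm suggests the tagged line itself differs.

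Measure error with one locus labeled in both colors, then subtract its mean squared separation from yours. For a model of living chromatin, I'd ultimately fit the full live distribution with that error included. If you can't run controls, fit both datasets and keep the conclusions they share.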